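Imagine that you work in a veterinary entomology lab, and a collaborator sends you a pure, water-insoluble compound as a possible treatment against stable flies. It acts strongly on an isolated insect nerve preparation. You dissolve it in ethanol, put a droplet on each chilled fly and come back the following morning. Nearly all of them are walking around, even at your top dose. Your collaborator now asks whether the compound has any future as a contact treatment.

Put 0.01% Tween-80 into every dose and every control, and run the same range again before you answer. Add one part of 1% Tween-80 in ethanol to ninety-nine parts ethanol, and use that mixture for the whole dilution series.

Many of you would have reached for another solvent or a bigger dose. But your compound was already in solution. It still has to cross a waxy cuticle, and adding more may just leave more outside. A trace of nonionic surfactant probably helps it spread and enter. The difference can exceed tenfold, which is enough to turn a flat line into a usable dose–response curve.

I should tell you that support for this comes from very few compounds, and your flies may differ. So treat flies at matched doses with and without Tween, give each series its own control, and make sure the vehicle kills fewer than one in ten. If only the Tween series works, formulation was your obstacle. If neither does, then explore other carriers, higher doses, synergists or injection.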